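Can a correctly folded protein fail a test of its own function? Bcl-xL restrains a calcium channel, but trimming off its membrane anchor can erase the effect, possibly by changing how it sits at the membrane. Activity can depend on a protein's footing as well as its fold.

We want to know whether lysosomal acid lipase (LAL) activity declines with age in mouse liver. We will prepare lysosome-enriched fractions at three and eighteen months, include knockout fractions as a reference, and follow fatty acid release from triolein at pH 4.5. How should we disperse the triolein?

Dispersing an oil means building the surface where an enzyme works. If that surface withholds normal contacts, the enzyme is undercounted.

- LAL matches Bcl-xL.
- Triolein matches the channel.
- An unsuitable emulsifier matches the lost anchor, although here we fix the surface.

An age effect could thus be blurred by other lipases.

Phosphatidylcholine alone supports LAL poorly, and even knockout fractions can appear fully active on it. Choose it only to study those other enzymes. For LAL, supply negative charge by sonicating 300 µM triolein with 45 µM phosphatidylcholine/phosphatidylinositol (3:1 molar). At each age, subtract the rate with 20 µM Lalistat 2, an LAL inhibitor, from the vehicle rate, and report the resistant remainder separately.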